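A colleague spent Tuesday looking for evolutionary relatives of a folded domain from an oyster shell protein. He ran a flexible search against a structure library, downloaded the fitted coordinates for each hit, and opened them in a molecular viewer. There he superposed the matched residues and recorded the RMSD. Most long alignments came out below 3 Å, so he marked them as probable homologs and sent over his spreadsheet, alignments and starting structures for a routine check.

The files he opened were the aligner's fitted coordinates, in which the fragments had already been repositioned. Superposing them again cannot restore their true arrangement. Unrelated proteins share enough small motifs to look convincing after this treatment, even when few bends are allowed, so his low values are weak evidence.

He can reuse the residue matches, but he must load the starting structures. For each hit, he should fit all N matched Cα pairs as one rigid body and record that RMSD. The viewer's outlier rejection must be switched off, or it will discard the very mismatches that reveal false hits. Most values should rise.

I would also replace the 3 Å rule with a threshold on RMSD − mN. He should fit the slope and threshold on labeled pairs for the best decoy rejection at his chosen sensitivity, then verify them on other superfamilies with hard decoys.

Hits that fail through one large hinge deserve individual attention. Those that pass remain candidates, since a shared fold need not imply descent.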